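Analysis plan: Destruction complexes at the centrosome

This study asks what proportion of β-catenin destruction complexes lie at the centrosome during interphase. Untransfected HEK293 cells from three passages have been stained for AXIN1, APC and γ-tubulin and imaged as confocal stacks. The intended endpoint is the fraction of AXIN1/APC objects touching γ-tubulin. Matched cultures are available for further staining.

Objects will be classified by E1B-55k co-staining before the endpoint is calculated. In HEK293, this adenoviral protein concentrates even endogenous AXIN1, APC, DVL2 and tankyrase in typically one 1–4 µm perinuclear aggregate, which simple overlap scoring could mistake for a centrosomal complex. Its prominence varies between laboratories, so its frequency will be measured here. Position alone will not mark an object as artificial.

1. E1B-55k will be imaged with AXIN1, APC and γ-tubulin, and thresholded against a negative line.
2. Its shells will be segmented in 3D, filled, and given a margin reflecting resolution and registration error.
3. Overlapping objects will be reported separately and withheld when thresholding fainter candidates.
4. Centrosomal contact for both classes, plus diffuse signal, will be recorded in at least 100 cells per condition.
5. Whether γ-tubulin-positive bodies involve E1B-55k remains open, so their persistence will be tested with two independent siRNAs against it and a control, with immunoblotting at about 72 hours.

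Any claim of centrosomal localization will require confirmation in an unrelated, WNT-competent line without E1B-55k.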